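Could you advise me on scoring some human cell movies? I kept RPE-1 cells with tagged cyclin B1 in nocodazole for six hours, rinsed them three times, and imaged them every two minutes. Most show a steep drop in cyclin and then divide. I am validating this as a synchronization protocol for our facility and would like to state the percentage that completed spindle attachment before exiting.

Call that drop APC/C activation until you have an attachment readout. In budding yeast washed out of long nocodazole arrests, over half the cells that destroy their cyclin B can begin with Mad2 still at kinetochores. Removing the drug thus does not exclude slippage, and neither does dividing.

That proportion is not established for human cells, so measure yours. Add tagged Mad2 and inspect each cell at the start of its steep decline. Count it as checkpoint-satisfied only if kinetochore Mad2 has already disappeared, and check your calls by following chromosome segregation.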